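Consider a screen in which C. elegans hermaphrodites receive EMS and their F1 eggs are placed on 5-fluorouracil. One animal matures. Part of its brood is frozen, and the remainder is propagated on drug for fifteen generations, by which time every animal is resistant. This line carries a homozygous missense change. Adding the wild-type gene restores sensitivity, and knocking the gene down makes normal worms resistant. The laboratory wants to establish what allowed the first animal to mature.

The telling detail is that selection acted on an F1, whose new mutations are heterozygous, whereas the identified allele behaves like a recessive loss of function.

Question 1. How could the founder have matured, and why might the present line conceal the reason?

It could have been heterozygous for two recessive loss-of-function mutations that jointly weaken one complex or pathway. This is nonallelic noncomplementation. Once selection fixes the allele that suffices in two copies, the other is unnecessary, and it tends to disappear if its homozygotes cannot reproduce. With nothing maintaining it, carriers form 2/(2^n + 1) of fertile animals after n selfing generations, roughly 0.2% after ten. Selection and linkage slow the decline without necessarily stopping it. True breeding and single-gene rescue therefore describe only what remains.

Question 2. How should the laboratory find candidates?

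Above all, it should sequence the frozen, unbackcrossed brood with the parent strain and keep heterozygous calls along with homozygous ones. A tight window around an allele fraction of 0.5 could miss a dwindling partner. Missense, nonsense, splice and frameshift variants all stay on the list, even if they hit essential genes or are gone by generation fifteen. After mapping shortens the list, every remaining gene should be tested by RNAi in wild type on drug, although one has already scored. Incomplete knockdown may reveal an essential gene, while failure to score rules nothing out.

Question 3. What would settle the explanation?

The missense allele should be rebuilt in a clean strain and tested in both zygosities. Support for partner loss is limited and true dominance remains possible, so a heterozygote that matches the founder ends the search. Otherwise, double heterozygotes are compared with each single heterozygote at the original dose, in large numbers because survivors may be few and scrawny. Survival of the double alone supports the interaction. Lethal or sterile alleles are then balanced, and thawed stocks are genotyped to confirm their presence.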